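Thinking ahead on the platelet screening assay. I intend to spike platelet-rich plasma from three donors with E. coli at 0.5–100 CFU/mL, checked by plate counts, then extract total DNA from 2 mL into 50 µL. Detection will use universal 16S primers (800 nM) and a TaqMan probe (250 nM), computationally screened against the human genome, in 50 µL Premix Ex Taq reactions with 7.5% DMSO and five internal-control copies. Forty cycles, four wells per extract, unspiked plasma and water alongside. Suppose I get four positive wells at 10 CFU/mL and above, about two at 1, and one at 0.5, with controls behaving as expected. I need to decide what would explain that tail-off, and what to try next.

At 10, 1 and 0.5 CFU/mL, a 2 mL sample contains on average only 20, 2 and 1 CFU. About 14% of samples at 1 CFU/mL and 37% at 0.5 will contain no culturable cell at all. Each well then receives only part of the extract, although seven 16S copies per genome partly offset this splitting and extraction losses.

Half the wells being positive implies roughly 0.7 amplifiable units per well. Halving that predicts about 30% positives, and multiplying it by ten predicts virtually 100%. Both match the supposed results.

Coextracted human DNA could suppress a few bacterial templates, and computational screening does not exclude this. However, platelets have no nuclei, so genomic DNA comes mainly from residual leukocytes and is likely to fall below the roughly microgram quantities per well that become troublesome. More directly, interference strong enough to erase target signals should also delay or erase the five-copy internal control in plasma extracts relative to water, and that control behaves normally.

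The tail-off is therefore best explained by Poisson sampling of very few templates. Reliable detection is supported at 10 CFU/mL, with the 95% limit per well probably between 1 and 10, at roughly 4 to 5. The next step is to put more sample into each reaction, by concentrating bacteria from a larger volume, eluting in less or loading more extract, while checking that the internal control and unspiked plasma remain unchanged. Independent extractions at 1, 2, 5 and 10 CFU/mL would then locate the limit.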